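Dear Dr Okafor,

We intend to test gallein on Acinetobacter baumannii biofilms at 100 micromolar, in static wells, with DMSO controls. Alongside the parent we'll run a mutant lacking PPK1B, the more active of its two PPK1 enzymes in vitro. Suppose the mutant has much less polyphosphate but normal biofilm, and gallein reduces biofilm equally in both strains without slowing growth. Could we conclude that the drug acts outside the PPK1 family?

Dear colleague,

Your argument treats the loss of one isoform as the loss of the drug's whole target. An inhibitor can reach relatives that a knockout leaves untouched, and a weak contributor to the product may still govern the response. Gallein inhibits PPK1A and PPK2 as well as PPK1B, so you might label an effect on the intended family as off-target.

You could say only that PPK1B is dispensable for this biofilm and this drug response. PPK1A is roughly tenfold less active in vitro, yet its loss can reduce biofilm while sparing polyphosphate, the reverse of PPK1B. The explanation is unknown, and the record across labs is mixed, so verify it locally.

Add ppk1A and ppk2 mutants, each with DMSO and gallein, keeping phase and passage matched. Use a two-way ANOVA with an interaction term and Tukey comparisons. If PPK1A is the relevant target, its untreated mutant should resemble the treated parent and show no further reduction with gallein. Make sure the assay could detect a lower value, then complement the mutant.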